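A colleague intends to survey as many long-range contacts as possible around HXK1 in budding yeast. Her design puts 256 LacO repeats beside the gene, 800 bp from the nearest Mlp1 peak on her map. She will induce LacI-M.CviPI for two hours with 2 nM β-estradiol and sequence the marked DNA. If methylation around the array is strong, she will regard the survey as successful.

The induction conditions are suitable, but the insertion site works against her aim. Mlp1 binding identifies a nuclear pore attachment, and viewpoints less than about 3 kb from one recover several-fold to over tenfold fewer long-range contacts than viewpoints about 6–9 kb away. The likely explanation is that tethered DNA moves less and meets fewer loci. Her quality check would pass regardless, because local contact counts are fairly insensitive to this spacing.

She should return to the Mlp1 map and pick a site about 6–9 kb from the attachment. From that candidate site, she should measure to the closest peak on each side and reject it if a second peak lies nearby. The repeats, enzyme and induction can all stay as written.

The reporting plan needs an edit too. The longer list will be less specific, with many pore-associated regions that also turn up from unrelated viewpoints. Calling these newly found HXK1 partners would misstate what was measured.

I recommend going ahead with the relocated array and describing the results as contacts of that chromosomal position.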